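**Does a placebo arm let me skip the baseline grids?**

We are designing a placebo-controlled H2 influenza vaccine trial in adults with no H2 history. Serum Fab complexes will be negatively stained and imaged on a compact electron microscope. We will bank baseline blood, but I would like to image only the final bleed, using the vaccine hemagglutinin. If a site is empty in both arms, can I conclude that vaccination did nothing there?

**Best answer:** No. Your placebo arm would be read on the same protein, so it cannot reveal what that protein misses. In H2-vaccinated humans, serum Fabs can become visible at a new site on H1 hemagglutinin without being detected at that site on H2. The support is just one donor and one epitope, but neither your control arm nor your choice of microscope removes the risk.

Use the banked blood, and include H1 to represent earlier infections. For each bleed, start with 500 μg of papain-digested IgG and 10 μg of hemagglutinin, keeping H1 and H2 in separate tubes. Leave them for 16–20 hours at room temperature, purify by size exclusion, and stain at about 20 μg/mL with 2% uranyl formate. Classify 100,000–400,000 particles in 2D and 3D, then compare each person's bleeds within each antigen.

A site that emerges only on H1 needs a quantitative competition assay on H1, using the paired sera, before you call it boosted. Book time for four complexes per participant, and describe empty H2 sites as undetected.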